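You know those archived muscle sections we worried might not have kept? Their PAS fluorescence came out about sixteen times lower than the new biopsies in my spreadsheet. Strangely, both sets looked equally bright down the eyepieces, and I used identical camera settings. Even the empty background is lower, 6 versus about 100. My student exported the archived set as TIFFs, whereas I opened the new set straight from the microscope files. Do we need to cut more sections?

Probably not. Sixteenfold is exactly the scaling from 12-bit to 8-bit images (4,096 levels to 256). Since the background dropped too and the slides looked equally bright, the TIFF export is almost certainly responsible.

- Open an archived section's original microscope file just as you opened the new ones. The background should return to about 100.
- If it does, remeasure from the originals. Multiplying by 16 is fine for a quick look, but won't restore lost precision.
- If it still reads 6, compare bit depth, gain and binning in the metadata, since 4 × 4 binning can also give sixteenfold.

If the originals are gone or the settings differ, reimage the existing slides from both sets in one session. For future exports, ask for unscaled 16-bit TIFFs.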